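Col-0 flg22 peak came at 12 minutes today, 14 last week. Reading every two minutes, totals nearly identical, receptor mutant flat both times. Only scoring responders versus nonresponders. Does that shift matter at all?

No, it doesn't matter. A shift from 14 to 12 minutes is a single reading interval, and both are normal peak times for flg22 in Col-0. Small differences in temperature or the delay before the first read can easily do that. With matching totals and a flat receptor mutant, your assay is doing what you need.

Keep scoring on total luminescence over a fixed window, such as 0 to 40 minutes, with the same cutoff rule each time. The mean of that plate's receptor mutant wells plus three standard deviations is a reasonable choice. Retest anything borderline, and otherwise carry on as you are.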